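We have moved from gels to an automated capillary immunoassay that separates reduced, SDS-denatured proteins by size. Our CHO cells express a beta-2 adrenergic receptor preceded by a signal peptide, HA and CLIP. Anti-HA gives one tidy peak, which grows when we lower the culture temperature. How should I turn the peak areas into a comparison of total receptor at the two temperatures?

Rerun the lysates with anti-SNAP/CLIP before integrating anything. Despite denaturation, anti-HA can miss the predominant mature, N-glycosylated form of such constructs, and capillaries still depend on antibody recognition. Your peak could be immature receptor alone.

Include parental cells and cells given about 6 µM tunicamycin throughout receptor expression. On the anti-SNAP/CLIP trace, the mature peak is the one tunicamycin replaces with a lower-mass peak. Compare temperatures using baseline-subtracted areas: (mature + immature) / loading signal.

Evidence for this problem is limited, so run anti-HA alongside and retain it only if the profiles match.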